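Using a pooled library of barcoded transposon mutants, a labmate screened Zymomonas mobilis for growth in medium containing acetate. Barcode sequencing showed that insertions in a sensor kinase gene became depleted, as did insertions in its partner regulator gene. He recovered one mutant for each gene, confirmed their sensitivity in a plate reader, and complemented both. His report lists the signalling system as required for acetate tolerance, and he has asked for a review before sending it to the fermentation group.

Review: The screen never clearly tested the absence of the whole system. Each library member carries one insertion and may still make the other protein. An isolated kinase can pass phosphate to the wrong regulator, while an isolated regulator can be activated by other donors with nothing to reset it. Either could lower fitness in acetate even if the cell can do without the pair. More barcodes would repeat the same ambiguity, and complementation reunites the partners, so rescue is expected either way.

The main job is to remove both genes in one strain. Use unmarked, in-frame deletions, and rebuild the singles likewise, since insertions can disturb nearby genes. Grow these with the parent in the same acetate run, including empty-vector controls and strains complemented at near-native levels.

Keep the word "required" if the double is sensitive and the two genes together restore tolerance. If the confidence interval for its difference from the parent excludes a meaningful loss, report the system as dispensable in this medium. Meanwhile, the report should say only that disrupting either gene reduces tolerance.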